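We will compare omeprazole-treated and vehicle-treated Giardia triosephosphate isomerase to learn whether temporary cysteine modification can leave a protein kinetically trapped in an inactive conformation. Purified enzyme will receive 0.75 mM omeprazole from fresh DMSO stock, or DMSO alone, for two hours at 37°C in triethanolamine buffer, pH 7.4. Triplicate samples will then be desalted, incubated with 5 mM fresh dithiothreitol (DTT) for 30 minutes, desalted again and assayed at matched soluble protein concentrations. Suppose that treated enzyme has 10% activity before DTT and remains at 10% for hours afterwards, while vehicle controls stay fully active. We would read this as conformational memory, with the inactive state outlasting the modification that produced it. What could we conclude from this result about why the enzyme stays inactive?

Conformational memory requires that the modification has gone while the inactivity remains. If that happened here, DTT would restore unmodified cysteines, desalting would remove the released drug, and activity would stay at 10%, as supposed.

The simplest alternative is that the enzyme is still modified. Activated omeprazole forms mixed disulfides with cysteines, and 5 mM fresh DTT should readily reduce those that are exposed. Reduction, however, requires a thiolate to reach the bond in a suitable geometry. An adduct formed during two hours of transient protein opening could become buried within a subunit or at the dimer interface and survive a 30-minute treatment. Prolonged exposure to 0.75 mM drug and its breakdown products could also produce modifications that DTT cannot reverse. Either route predicts 10% activity before DTT and 10% for hours afterwards.

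The controls do not separate these explanations. Desalting removes free drug but leaves covalent adducts. Matching soluble protein corrects for precipitation, although not for soluble aggregates. The active vehicle control shows that the handling is harmless, but it carries no adduct with which to test removal. The complete absence of recovery is, moreover, exactly what would be expected if DTT had removed nothing that mattered.

The distinguishing evidence is the chemical state of the protein that was assayed. This calls for intact-protein mass spectrometry of treated and vehicle samples after the second desalting, using acidic denaturation without further reductant so that buried disulfide adducts are preserved. Enough residual modification to account for the activity loss would undercut the memory reading, whereas predominantly unmodified protein would support it, provided that no new disulfides remained.

As it stands, the result would show only that omeprazole causes inactivation which this DTT treatment does not reverse. The cause should be left unassigned until removal of the modification has been measured.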